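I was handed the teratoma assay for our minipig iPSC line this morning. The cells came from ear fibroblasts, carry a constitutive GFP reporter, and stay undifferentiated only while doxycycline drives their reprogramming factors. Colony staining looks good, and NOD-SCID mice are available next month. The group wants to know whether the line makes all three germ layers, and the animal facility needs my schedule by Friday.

My instinct is to book two weeks of doxycycline and a long stretch without it. But why would engraftment end the cells' dependence? A tumor could halve in diameter within a week of withdrawal, losing nearly 90% of its volume. I might call the line negative simply because I waited too long.

So I need bulk first. I'll keep cultures on 2 µg/mL until collection, inject 1.5 million cells subcutaneously, and supply 2 mg/mL in the water from that day. Perhaps half the mice will grow nothing, so I want at least six, plus an untreated group followed equally long.

I'll budget seven weeks, but each mouse gets plain water only when its tumor nears 10 mm, within humane limits. Then I'll measure daily and collect on day seven, or earlier if the diameter halves or drops to 5 mm.

Besides histology, I need βIII-tubulin, smooth muscle actin and SOX17, each overlapping GFP. That would show three-lineage differentiation without proving complete reprogramming. These timings have thin support, so my calipers overrule my calendar.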